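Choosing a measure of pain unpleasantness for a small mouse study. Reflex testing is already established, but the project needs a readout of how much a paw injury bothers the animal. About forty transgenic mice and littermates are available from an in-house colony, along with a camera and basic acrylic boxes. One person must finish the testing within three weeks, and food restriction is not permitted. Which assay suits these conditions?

I would use the place escape/avoidance paradigm. It asks whether a mouse will give up a preferred dark chamber to avoid having its injured paw touched, and needs one session with no training or food restriction.

- Make two connected compartments, each about 15 by 15 cm, one black and covered, the other white and lit. Stand them on your von Frey mesh.
- Use about ten mice per group, crossing genotype with injury or sham and balancing sex and litter. This will detect only large genotype differences.
- Test when hypersensitivity is established, such as one to two days after complete Freund's adjuvant. Stagger injuries to keep that interval constant.
- Allow ten minutes of free exploration, then stimulate every 15 seconds for 30 minutes, touching the injured paw in the dark and the uninjured paw in the light. Start with a 0.6 to 1 g filament.
- Score light time in five-minute bins, blind to group, with the last ten minutes minus baseline as the main outcome. Count crossings too, since genotype could affect activity or anxiety.
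- Before pooling sexes, check that injured wild-type mice of each sex shift toward the light, since settings that work in males may not in females. If one sex doesn't shift, report its genotype comparison as inconclusive.

Spend the first week piloting on a few spare littermates, adjusting the light until they prefer the dark but still cross. Include injured mice of both sexes, and try stronger or more frequent stimulation if either shows no avoidance. At six to eight mice a day, the main study takes five to seven working days, leaving time for analysis. Test each mouse only once, because the learning carries over. Before starting, check that the camera can see the doorway while your arm is under the mesh.

If your interest is ongoing pain in the first hours after injury, the Mouse Grimace Scale is better and needs only close-up video, though it becomes insensitive with longer-lasting injuries. It is also the easiest fallback if your mice won't cross. Conditioned place preference to an analgesic is the stronger choice for persistent ongoing pain, but several days of conditioning per mouse would be tight unless you can run several boxes at once.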